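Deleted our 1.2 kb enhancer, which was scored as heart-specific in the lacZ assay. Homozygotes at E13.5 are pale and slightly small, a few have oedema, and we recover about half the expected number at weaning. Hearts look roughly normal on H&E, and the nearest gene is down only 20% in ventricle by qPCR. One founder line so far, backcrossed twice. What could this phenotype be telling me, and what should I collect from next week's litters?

Pallor and oedema suggest anaemia, so my best bet is defective fetal liver erythropoiesis. Whole-mount lacZ can miss liver activity, probably because the liver is naturally coloured and lies just beneath the heart, so your enhancer may act in both. Section any stored reporter embryos and look for blue liver erythroblasts, avoiding xylene, which can dissolve the stain. From all genotypes at E13.5 to E14.5, collect:

1. Fresh photographs showing liver size and colour, plus tissue for genotyping.
2. Blood for counts and smears, looking for fewer enucleated cells.
3. Liver for cell counts, CD71/Ter119 flow and RNA. Test genes across the TAD, ideally in stage-matched erythroblasts, since the nearest may not be the target.
4. Placenta, yolk sac and heart for histology, your next suspects if blood is normal. Check the heartbeat first, because H&E misses poor function.

With one line and two backcrosses, also sequence across the deletion, check local copy number, and confirm with an independent allele.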